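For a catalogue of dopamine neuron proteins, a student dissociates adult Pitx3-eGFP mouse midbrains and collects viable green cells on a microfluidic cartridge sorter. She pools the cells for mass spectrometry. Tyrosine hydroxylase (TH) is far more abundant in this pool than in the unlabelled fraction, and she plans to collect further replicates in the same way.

1. Does TH enrichment establish purity?

No. Pitx3-eGFP also labels neurons with little dopamine transporter (Dat), around half of them non-dopaminergic. Isolation can take Dat-low cells from roughly a tenth to over half.

2. What should she change?

She should require a Dat-Cre-driven red reporter alongside GFP, noting that this excludes TH-positive, Dat-low subtypes.

3. How should she verify the composition?

She should score TH and Dat in individual sorted cells and in age-matched sections covering the midline, then compare fractions. Her instrument's bias is unknown, so abundances must come from tissue.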